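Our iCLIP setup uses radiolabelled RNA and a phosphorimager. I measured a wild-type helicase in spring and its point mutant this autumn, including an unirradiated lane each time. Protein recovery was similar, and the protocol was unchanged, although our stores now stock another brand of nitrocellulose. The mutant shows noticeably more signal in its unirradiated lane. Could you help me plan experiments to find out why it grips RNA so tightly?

Rule out the brand change first. Some nitrocellulose products retain more non-crosslinked RNA than others, whatever label you use, even when they carry little contaminating RNA themselves.

For both proteins, split equal UV and no-UV samples across both brands. Measure the excision region in one unsaturated scan, subtract local background, and divide no-UV by UV signal. Roughly a tenth is unsurprising, and a fifth or more deserves attention, though these guides are loosely established. If the extra signal follows the brand, it reflects the membrane. Such background usually leaves input-normalized enrichment largely intact.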